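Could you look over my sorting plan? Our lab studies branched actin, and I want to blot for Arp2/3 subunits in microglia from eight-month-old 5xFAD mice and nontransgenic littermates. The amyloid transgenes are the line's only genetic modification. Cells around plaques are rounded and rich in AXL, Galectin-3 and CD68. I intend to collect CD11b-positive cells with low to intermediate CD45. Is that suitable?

Selecting on CD11b is standard, and its weakness is that it misses cells that lose the marker. That can happen after developmental Arp2/3 deletion, when reactive microglia may stay CD45-low while some become CD11b-low. Your mice have intact Arp2/3 genes, and you are simply measuring the proteins, so go ahead.

Gate viable singlets, exclude CD3, CD19, Ly6C and Ly6G, and set CD11b positivity with a fluorescence-minus-one tube. Keep your low-to-intermediate CD45 window, because CD45 often rises in amyloid disease. Then collect equal cell numbers from each animal for the blot.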